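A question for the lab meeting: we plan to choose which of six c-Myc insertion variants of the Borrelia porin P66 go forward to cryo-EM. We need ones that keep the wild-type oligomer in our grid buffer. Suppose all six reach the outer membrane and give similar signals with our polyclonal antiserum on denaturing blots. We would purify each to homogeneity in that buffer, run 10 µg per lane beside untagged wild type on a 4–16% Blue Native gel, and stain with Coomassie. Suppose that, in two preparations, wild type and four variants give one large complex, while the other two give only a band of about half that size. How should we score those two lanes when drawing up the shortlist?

The shortlist needs variants that keep the wild-type oligomer in grid buffer, and the gel compares purified proteins from that buffer directly with wild type. Two variants give only a half-sized band, in both preparations. I want to know whether anything besides altered assembly would plausibly do that.

A hidden c-Myc epitope could make a complex vanish from an anti-tag blot, but Coomassie doesn't depend on epitope exposure. At 10 µg per lane, a substantial population of the large complex should be visible. Poor expression or export is also an unlikely explanation, since all six reach the outer membrane, give similar denaturing signals and are loaded in equal amounts.

Blue Native mobility depends on shape and on bound detergent, lipid and dye, so I wouldn't translate half the apparent size into an exact subunit count. Still, a short insertion is unlikely to halve the apparent size of an intact complex, particularly when four variants carrying the same tag migrate with wild type. A purification accident seems unlikely to strike the same two twice.

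The most serious possibility is that these two assemble in the buffer but come apart on meeting the dye or during the run. I can't exclude that from this gel. However, wild type and the other four survive identical treatment, so even that explanation suggests the insertions have weakened the complex. Resolving it with a solution measurement would matter if we had no other candidates or needed those particular insertion sites. We have four candidates and no such stated need.

I would score both lanes as negative for retention of the wild-type oligomer, record them as a reproducible smaller species under Blue Native conditions, and leave those variants off the shortlist without further testing. The other four go forward to cryo-EM. I am confident that this is the right selection, though less sure that the two rejected proteins are already dissociated in the tube.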